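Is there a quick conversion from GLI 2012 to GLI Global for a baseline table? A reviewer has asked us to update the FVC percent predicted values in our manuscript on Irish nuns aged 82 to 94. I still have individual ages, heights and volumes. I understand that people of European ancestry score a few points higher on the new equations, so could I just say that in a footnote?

Your footnote would probably have the direction wrong. That gain applies to young and middle-aged adults. For a woman of 163 cm, Global predicts more FVC than every 2012 group after about 78, so her percentage drops. For a man of 177 cm, the crossing is near 91.

This is possible because Global is a fresh fit. Its ancestry weights were constant across ages, so Europeans, with the biggest predicted volumes, still dominate the oldest records. The curve seems to have absorbed that changing composition as slower decline. The explanation is unconfirmed, but you can verify the crossing directly.

Evaluate both equations for every participant, remembering that shorter women cross later. Then use

new % predicted = old % predicted × 2012 prediction / Global prediction,

and rebuild the table from the individual values. Expect little movement near the crossing and larger losses among the oldest and tallest.

Also try GLI 2012 Other, an ancestry-free option that retains the earlier age slope. Give the reviewer Global, as respiratory societies recommend, and include Other if it changes your conclusions.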